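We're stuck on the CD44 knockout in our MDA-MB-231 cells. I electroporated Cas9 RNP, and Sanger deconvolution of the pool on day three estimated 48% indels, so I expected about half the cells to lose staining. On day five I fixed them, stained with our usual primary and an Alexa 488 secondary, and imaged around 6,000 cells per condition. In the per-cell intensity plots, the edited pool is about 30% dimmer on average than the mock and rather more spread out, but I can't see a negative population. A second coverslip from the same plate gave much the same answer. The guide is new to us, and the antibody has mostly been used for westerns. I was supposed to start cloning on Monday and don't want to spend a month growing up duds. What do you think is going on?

Most likely the editing worked, but you have fewer true nulls than you expected, and they still carry leftover CD44. The 48% counts alleles, not cells. With two copies edited independently, about 23% of cells would have both hit, and only about 10% would have two frameshifts. Editing tends to cluster in cells, which raises that figure, while extra copies lower it. A dimmer, broader pool fits well.

I'd work through it in this order:

1. If your plots are violins, redraw them as finely binned histograms of log intensity, edited over mock. Some defaults, notably R's `vioplot`, can smooth two close peaks into one even with thousands of cells. A second peak, or a small p-value from `diptest::dip.test()`, in the edited pool alone suggests a separate dim population. One peak doesn't exclude a small or overlapping one.

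2. Give the protein time to clear, then run live-cell flow cytometry around day eight to ten. Use a flow-validated antibody such as IM7, with mock and unstained controls. Flow separates dim from negative much better than imaging, and even 5% negatives is plenty to sort.

3. Check for antibody background, since success on westerns doesn't guarantee specificity in fixed cells. Stain a CD44-negative line, such as LNCaP, and include a secondary-only control. If the negative line stains, or flow reveals negatives that imaging misses on the same day, switch antibodies.

4. Check the guide and the indel spectrum today. The guide should cut an early constitutive exon, because these cells mainly express standard CD44, which skips the variant exons. Look at the frameshift percentage and fit quality in your deconvolution too, as a dominant in-frame deletion can preserve the protein. A variant exon target or mostly in-frame edits calls for a new guide.

If flow shows negatives, sort them singly into two or three 96-well plates with conditioned medium, and keep a bulk negative pool, which may be enough for your experiments. Confirm clones by flow and sequencing before expanding them. Without a sorter, deplete CD44-positive cells with magnetic beads before limiting dilution.

If there are still no negatives by day ten to twelve, repeat the electroporation with two or three guides in an early shared exon. I'd clone on Monday only if you've seen negatives by then, since waiting a few days could save you the month.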